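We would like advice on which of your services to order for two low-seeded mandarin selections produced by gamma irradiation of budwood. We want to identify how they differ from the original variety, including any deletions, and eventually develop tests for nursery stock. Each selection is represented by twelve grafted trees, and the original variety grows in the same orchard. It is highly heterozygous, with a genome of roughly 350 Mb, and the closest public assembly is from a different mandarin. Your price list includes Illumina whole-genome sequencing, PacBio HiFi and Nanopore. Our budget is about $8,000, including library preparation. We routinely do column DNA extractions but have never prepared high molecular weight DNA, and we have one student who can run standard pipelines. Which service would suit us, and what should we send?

Order Illumina whole-genome sequencing, PCR-free with 150 bp paired reads, at about 50x (18 Gb) per sample. Sequence three separate trees per selection and three of the original, which should fit comfortably within budget.

Send about 1 µg of RNase-treated column DNA from young leaves per tree, at 20 ng/µl or more.

Your student can map to the public assembly and find SNPs shared within a selection but absent from the original. Irradiated budwood is often chimeric, so retain variants with low read fractions. For deletions, compare each tree's depth and allele balance separately with the original. Keep those seen in just one tree, as they may still be common in the selection. PCR across deletion junctions makes a good nursery test once validated on all twelve trees and the original, including several branches and fruit tissues from a few.

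Reserve the remaining money for HiFi of the original if breakpoints prove unresolvable, sending flash-frozen leaves for professional extraction.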